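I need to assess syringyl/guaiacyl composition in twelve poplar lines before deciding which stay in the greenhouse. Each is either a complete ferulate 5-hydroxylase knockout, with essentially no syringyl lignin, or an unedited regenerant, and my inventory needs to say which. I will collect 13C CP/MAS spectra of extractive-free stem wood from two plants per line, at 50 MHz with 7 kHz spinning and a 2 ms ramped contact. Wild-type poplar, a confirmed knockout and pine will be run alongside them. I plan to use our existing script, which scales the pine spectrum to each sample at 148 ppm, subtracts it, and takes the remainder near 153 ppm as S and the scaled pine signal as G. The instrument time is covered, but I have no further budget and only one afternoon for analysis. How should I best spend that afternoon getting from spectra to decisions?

The inventory needs only a distinction between essentially no syringyl lignin and the normal poplar complement, where S is usually the majority unit. Etherified S carbons 3 and 5 give a strong signal near 153 ppm, so I expect the two classes to look different even before subtraction.

The script does treat everything at 148 ppm as G, although S units with free phenolic groups also resonate there. Scaling pine to that point will overestimate G and take away some real S, though labs' results on this bias are mixed. That would matter if I were reporting ratios, but a knockout has no S to misassign, and an unedited line should keep a large remainder. Unequal cross polarization at 2 ms is a similar case, since it should bias the samples and their references alike without closing the gap.

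Could a knockout appear to contain S? Pine is an imperfect model for poplar G lignin, and etherified G contributes around 150 to 153 ppm, so a mismatch could leave a residual. But the confirmed knockout goes through the same subtraction and will show me what zero looks like. Sidebands shouldn't interfere either. At 50 MHz, 7 kHz puts them 140 ppm from their parents, which keeps the aromatic and carbonyl sidebands well outside this window. Extraction has dealt with most soluble phenolics, partial knockouts aren't among these lines, and the second plant should expose a stray labeling error.

I'm confident, then, that the script can make this call, and that deconvolution or wet chemistry wouldn't change which plants stay. I'll run it unchanged on all 24 samples and the references, and plot the S remainder relative to G for each plant. Lines whose two plants sit with the confirmed knockout go into the inventory as knockouts, and those that sit with wild type go in as unedited.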